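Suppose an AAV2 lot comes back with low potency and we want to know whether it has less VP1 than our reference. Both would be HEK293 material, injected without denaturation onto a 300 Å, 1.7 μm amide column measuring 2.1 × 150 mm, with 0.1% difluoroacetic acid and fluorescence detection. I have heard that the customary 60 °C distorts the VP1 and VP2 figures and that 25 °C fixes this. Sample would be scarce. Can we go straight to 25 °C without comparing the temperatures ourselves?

Yes. Your serotype, cell source, sample handling, column and additive are exactly the conditions under which this happens.

At 60 °C, VP1 and VP2 elute so close together that part of VP1 gets counted as VP2. Their apparent ratio drops by around half, and they can trade places in abundance. You still see all three proteins, run after run, which makes the result look trustworthy. In your investigation, it could suggest a VP1 shortage that the chromatography created. At 25 °C they emerge later and are nearly baseline resolved.

Here is a workable way to run it:

1. Let the column settle at 25 °C with a flow of 0.1 mL/min. Both the water and the acetonitrile should contain 0.1% v/v difluoroacetic acid.

2. Set the detector to 280 nm excitation and 348 nm emission, and inject 1 μg without dilution. Treat the suspect lot and the reference identically.

3. Keep acetonitrile at 85% for 3.5 minutes, then lower it to 64.5% over 0.1 minute. After a 7.1-minute hold, take it to 58.5% over 21.3 minutes.

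4. Look for VP3, then a little peak that could be a VP3 variant, then VP1, with VP2 last.

5. Work out 60 × individual area / combined area of those four peaks. Uncalibrated, this gives apparent copies per capsid, which you can compare between your two samples.

6. Corroborate the ranking with deconvoluted intact mass spectra, totaling extracted ion areas across the proteoforms of each main protein and normalizing to 60. Mass spectrometry keeps the order right even when peaks overlap, but its numerical ratio increases with column temperature.

The side-by-side triplicates are for people changing an established method with another serotype, preparation, amide column or additive. Save your material for replicates of the lot and the reference, and run both at 25 °C.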